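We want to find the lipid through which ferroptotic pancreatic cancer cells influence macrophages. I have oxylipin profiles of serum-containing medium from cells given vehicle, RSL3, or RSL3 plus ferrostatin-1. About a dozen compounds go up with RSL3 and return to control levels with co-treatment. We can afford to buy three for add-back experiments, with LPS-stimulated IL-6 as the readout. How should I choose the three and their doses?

The natural move is to pick the largest increases with the cleanest rescue, but that could waste all three purchases. Ferrostatin-1 can lower ordinary prostaglandin production enough to conceal a continuing RSL3 response. Other oxylipins rise only because dying cells stop clearing them from the medium.

Before ordering, profile vehicle (V), RSL3 (I), ferrostatin-1 alone (F), the combination (IF) and incubated cell-free medium (M) together. Keep serum and timing identical, and record cell counts and death.

Retain compounds for which I exceeds both V and M. For each, check that F is quantifiable, then test the RSL3-by-inhibitor interaction by two-way ANOVA on log concentrations. Choose those whose IF/F is near one and clearly below I/V, taking the confidence intervals into account. Compounds with similar ratios remain unresolved. Favor candidates that also hold up with a second inducer and FSP1 overexpression.

Set doses around the absolute concentrations in I, allowing for dilution on transfer. Give the macrophages F medium too, because it can enhance stimulated IL-6 by itself and is the proper comparator for IF medium.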